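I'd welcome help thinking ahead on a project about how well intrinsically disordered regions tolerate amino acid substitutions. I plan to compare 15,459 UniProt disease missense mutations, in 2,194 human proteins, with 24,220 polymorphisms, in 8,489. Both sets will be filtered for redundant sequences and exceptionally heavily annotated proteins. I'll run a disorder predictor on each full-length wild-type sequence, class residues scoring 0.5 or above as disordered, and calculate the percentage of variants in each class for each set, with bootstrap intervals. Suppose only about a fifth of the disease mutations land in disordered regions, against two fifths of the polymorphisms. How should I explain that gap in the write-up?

Disorder predictors were largely developed on natural protein sequences, using missing crystallographic density or experimentally characterised disordered segments as labels. They rely on local composition and sequence context. Full-length wild-type human proteins suit those assumptions, and the predictor is only being asked where each variant lies. Some regions, such as collagen repeats, can be labelled disordered despite being structured, but their many disease mutations would tend to narrow this gap. Random misclassification would also narrow it.

The two sets come from different proteins, so the disease proteins might simply contain less disorder. To explain the whole result, they would need to be about 20% disordered against 40% for the polymorphism proteins. Human proteins average roughly a third disordered residues, depending on the predictor, and 2,194 disease proteins will include disorder-rich transcription factors and scaffolds as well as compact enzymes. A difference of several percentage points is plausible, but a twofold difference is unlikely. The existing predictions can supply each set's expected percentage, weighted by variants per protein, to show this directly.

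Ascertainment could also contribute, because variants in known domains are more readily sought and called pathogenic. That may enlarge the gap somewhat, but it is unlikely to create it, given the strong structural constraints on folded domains and the generally faster evolution of disordered sequence.

The write-up can therefore explain the gap as reflecting greater average tolerance of substitutions in disordered regions. Folded domains depend on precise packing and active-site geometry, which one replacement can disrupt, whereas disordered regions often depend on overall composition and a few short motifs. Disease mutations are half as likely as polymorphisms to lie in predicted disorder, an odds ratio of about 0.38. The remaining fifth, roughly 3,000 mutations, indicates that this tolerance has limits, plausibly including binding motifs and modification sites.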